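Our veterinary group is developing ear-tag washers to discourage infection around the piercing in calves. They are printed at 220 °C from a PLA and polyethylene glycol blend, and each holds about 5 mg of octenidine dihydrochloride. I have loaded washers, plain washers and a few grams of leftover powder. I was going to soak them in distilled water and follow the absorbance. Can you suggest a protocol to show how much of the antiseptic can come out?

First, heat some leftover powder and measure its solubility in 2 wt% Tween 20 at 37 °C. Reproduce any filament extrusion, then allow five minutes at 220 °C. Such heating can make octenidine dissolve poorly in water without destroying its activity, so your soak could show almost no release from a washer able to give up most of its load. This rests on little evidence and your blend may differ, so include water vessels too.

Make the medium from 20 g Tween 20 and 980 g water. Give each washer 20 mL, provided the heated powder dissolves to at least 0.75 mg/mL. Otherwise, use at least 15 mg divided by the measured solubility.

Shake at 37 °C and 100 rpm, exchanging 1 mL for warm medium at 1, 2, 4 and 8 hours, then daily for a week. Measure at 280 nm with standards in each medium and plain-washer blanks. Add the drug already withdrawn to that in solution, divide by assayed content, and extract the washers to find the rest.

Also test simulated wound fluid, since Tween probably exaggerates what an ear would receive.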